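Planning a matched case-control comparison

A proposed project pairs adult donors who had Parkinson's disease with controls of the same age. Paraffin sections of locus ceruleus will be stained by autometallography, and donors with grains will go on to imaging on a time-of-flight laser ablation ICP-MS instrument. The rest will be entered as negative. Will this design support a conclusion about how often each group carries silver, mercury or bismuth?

No, it will undercount carriers. As a rough guide, half or more of stain-negative donors map one of these metals in this tissue, most often silver. Matching cannot recover donors who never reach the instrument.

1. Assign every patient and control to both methods. Neither can screen for the other, since stained donors can also map none of the three.

2. Use adjacent sections, find the nucleus on the stained one and ablate the same side. Metal varies between neurons and between sides.

3. Include a positive control and a processing blank, and record silver-107 and silver-109. Contamination or interference could add signal, so accept silver that follows the anatomy, exceeds the blank and has the natural isotope ratio.

4. Before calling grains silver, remove silver from an adjacent section with potassium cyanide, following cyanide safety procedures, and repeat the stain. Maps supply only candidates. Disappearing grains support silver, while surviving grains point to mercury or bismuth.

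5. Tabulate both results for every donor so that disagreements stay visible, and compare the groups from that table.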